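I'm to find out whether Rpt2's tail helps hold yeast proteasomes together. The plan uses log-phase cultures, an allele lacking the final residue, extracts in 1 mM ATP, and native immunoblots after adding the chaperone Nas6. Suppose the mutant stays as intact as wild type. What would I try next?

I'd be treating a small injury as total loss of function. Disabled things often keep working a little, and under generous conditions a little is enough. A Toxoplasma strain that needs added uracil in culture can still multiply slowly in immunodeficient mice, probably on traces from the host.

My tail keeps two of its three HbYX docking residues, and its tyrosine might still touch the core's pocket, though that's untested. I could dismiss a tail that I never fully disconnected.

Losing one residue sensitizes Rpt3 and Rpt5 to Nas6, but Rpt2 responds only with the whole motif gone. So next I'll delete all three, which leaves enough 26S to assay. I'll repeat with 0, 0.1 and 1 µM Nas6, rising toward 10 µM if necessary, and expect weaker dissociation than the other tails give.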